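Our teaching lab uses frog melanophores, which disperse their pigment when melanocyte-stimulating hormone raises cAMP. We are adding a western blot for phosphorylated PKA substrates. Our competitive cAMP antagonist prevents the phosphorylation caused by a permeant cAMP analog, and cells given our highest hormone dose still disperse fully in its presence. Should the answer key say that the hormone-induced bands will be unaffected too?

Best answer: Make the provisional answer "reduced but still present." Once pigment is fully spread, additional kinase activity cannot spread it further. Cells may therefore lose a good deal of phosphorylation and look just as dark. A lysate reports on many PKA targets, and these need not share the safety margin that dispersion has. Your analog control already shows that the drug works inside these cells.

Before the class, titrate the hormone with and without antagonist, scoring dispersion and blotting parallel wells at the same time point. Measure cAMP as well if you can. If dispersion levels off while the bands are still strengthening, dispersion has more reserve. Look for the drug's effect on pigment at intermediate doses.

Have students report 1 − (hormone-induced band increase with drug)/(hormone-induced band increase without drug), measuring each increase from its own unstimulated control. Adjust the analog dose to match the hormone's uninhibited signal.

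The expectation of partial loss is borrowed from mammalian smooth muscle, so let your pilot settle the final key.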